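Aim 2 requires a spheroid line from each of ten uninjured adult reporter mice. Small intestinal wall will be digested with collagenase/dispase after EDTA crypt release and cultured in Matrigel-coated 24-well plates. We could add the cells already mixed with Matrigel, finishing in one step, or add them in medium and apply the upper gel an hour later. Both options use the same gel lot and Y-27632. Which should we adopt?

Reviewer's comment: The finished wells will look much alike, but the options differ in whether the cells ever get to settle on a surface. Cells trapped in a setting matrix have little chance to do so, whatever lies beneath them. For some adult cells that first contact strongly affects whether a culture starts. Spreading may be read as tissue damage and end their quiescence, though this remains a hypothesis.

The first option is therefore direct embedding with a coating underneath. Direct embedding gives spheroids from about a third of mice, Y-27632 notwithstanding, so you could finish with three or four lines and mistake the shortfall for natural variability.

Adopt the second, since an hour of attachment before covering should make most or all of the mice productive. The methods should specify a fully set base of 150–200 µL Matrigel, with washed cells spread over it in about 250 µL liquid EGF/Noggin/R-spondin medium. After the hour at 37°C, remove the medium and loose material, and set 100–150 µL gel on top. As the evidence is from a single laboratory, try a few spare mice first. Budget the extra hour for initial seeding only, because later passages grow in ordinary domes.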